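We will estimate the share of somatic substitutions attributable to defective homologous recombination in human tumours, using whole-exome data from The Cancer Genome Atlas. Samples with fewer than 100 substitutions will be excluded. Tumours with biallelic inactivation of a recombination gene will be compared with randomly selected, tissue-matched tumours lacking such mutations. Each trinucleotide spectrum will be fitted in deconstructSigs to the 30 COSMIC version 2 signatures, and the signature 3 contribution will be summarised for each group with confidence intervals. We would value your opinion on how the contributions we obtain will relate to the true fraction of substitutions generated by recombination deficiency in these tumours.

A fitted signature 3 weight measures how much of a broad, nearly flat profile helps to reconstruct a spectrum. Equating it with mutations caused by recombination deficiency requires that other processes cannot supply that shape. With 100 to 200 substitutions across 96 categories, however, signature 3 is poorly separated from broad backgrounds such as signatures 5 and 8. Catalogue choice therefore matters, because background that the 30 signatures describe imperfectly can be assigned to signature 3, while true signature 3 can leak to its competitors. As a rough estimate, individual weights could shift by ten or more percentage points, a substantial part of the expected effect.

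Using one catalogue for both groups does not make this error cancel. Weights cannot be negative, so controls with no true contribution can only err upwards, whereas deficient tumours can gain or lose. The 100-substitution threshold also acts unequally. In tissues such as breast, it favours controls with another strong process, such as APOBEC activity, leaving the groups with different backgrounds available for misassignment.

The controls will also include some deficient tumours, notably those with BRCA1 promoter methylation. This is appreciable in ovarian and triple-negative breast cancer and will narrow the difference between groups.

Signature 3 should be clearly higher in the biallelic group, but its contribution will be a relative indicator and not the true causal fraction. Controls will probably show an appreciable weight, overstating the share in proficient tumours. The deficient group's raw weight is also likely to include ordinary background, while subtracting the controls may overcorrect, so neither figure is a secure bound. Confidence intervals will not capture these biases. Their net size requires calibration, by adding known signature 3 fractions to realistic tissue backgrounds at the observed mutation counts and refitting with exome normalisation and alternative catalogues. Methylated cases should also be removed from the controls.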